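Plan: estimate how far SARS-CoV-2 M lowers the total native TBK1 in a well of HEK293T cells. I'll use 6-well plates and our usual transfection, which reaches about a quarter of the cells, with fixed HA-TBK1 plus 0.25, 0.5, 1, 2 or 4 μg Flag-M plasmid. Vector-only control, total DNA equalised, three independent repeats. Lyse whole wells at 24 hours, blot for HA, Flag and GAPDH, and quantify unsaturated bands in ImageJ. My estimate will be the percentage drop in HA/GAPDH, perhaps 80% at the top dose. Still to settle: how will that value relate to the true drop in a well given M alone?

The thing to compare is which cells supply each signal. Co-transfected plasmids mostly enter the same cells, so nearly all your HA-TBK1 comes from cells that also received M. Native TBK1 comes from every cell in the well, and about three quarters of those receive no M. It is tempting to think that transfection efficiency cancels against the vector control. It does cancel in the HA ratio, which is why that ratio describes only the transfected cells, but it stays in the quantity you want. Dividing by GAPDH corrects loading without bringing the untransfected cells into the HA measurement.

This is a large effect. If M removed 80% of native TBK1 in a quarter of the cells, the well would retain 0.75 + (0.25 × 0.20), or 80%, of its starting amount. Even complete removal in those cells would lower the total by only about 25%. To approach an 80% overall drop, M would have to act strongly on untransfected neighbours, which is unlikely for a membrane protein promoting degradation within its own cell.

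I'd also consider whether the tagged copy behaves like the native one. Overexpressed TBK1 activates itself and is made alongside M, whereas the native pool already exists and must be cleared within 24 hours. High M expression could also reduce HA-TBK1 synthesis, even with total DNA equalised. These effects could change the per-cell estimate, probably making the native loss smaller, but they cannot close a fourfold gap.

Expect your HA value to overstate the whole-well drop by roughly fourfold, possibly more. An 80% fall in HA/GAPDH suggests about a 20% fall in total native TBK1 if both forms respond equally. To measure it, transfect M alone and blot with an anti-TBK1 antibody. Because 20% is hard to resolve by western blot, also sort transfected cells using a fluorescent marker, then scale their loss by the measured transfected fraction.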